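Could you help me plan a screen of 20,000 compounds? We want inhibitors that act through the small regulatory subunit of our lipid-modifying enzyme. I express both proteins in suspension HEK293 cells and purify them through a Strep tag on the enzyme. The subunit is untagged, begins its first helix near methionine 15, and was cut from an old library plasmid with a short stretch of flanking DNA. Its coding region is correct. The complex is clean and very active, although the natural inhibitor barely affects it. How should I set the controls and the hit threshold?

Establish that your subunit is complete before setting any threshold. The flanking DNA may shift initiation to methionine 15. That product could assemble normally yet lack regulation, so your screen could miss the very compounds you want.

1. Reclone with a forward primer containing only a clamp, the cloning site, a Kozak element and the native start of the gene. Keep residue two unchanged and add no N-terminal tag, since either change could disturb inhibition.
2. Make a control beginning at methionine 15. Sequence both plasmids from the promoter through the downstream junction.
3. Run the old, recloned and control complexes together on a gel that resolves 1–2 kDa. Fourteen residues weigh about 1.5 kDa, so intact subunit should form one band above the control. Settle doubtful bands by mass spectrometry.
4. Measure specific activity and inhibitor dose response for enzyme alone, recloned complex and truncated complex.

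Many flanks are harmless, so let these comparisons decide. Once intact material responds, use vehicle and saturating natural inhibitor to define your assay window, set the threshold from vehicle scatter, and counterscreen hits against enzyme alone.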